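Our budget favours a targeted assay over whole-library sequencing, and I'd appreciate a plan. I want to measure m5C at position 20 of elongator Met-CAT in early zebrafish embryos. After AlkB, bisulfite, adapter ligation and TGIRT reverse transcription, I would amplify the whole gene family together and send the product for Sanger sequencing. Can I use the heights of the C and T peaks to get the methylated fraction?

Those peaks alone won't give it to you. Your PCR pools the family just as a mapping cluster does, and this family has both C20 and U20 members. Any U that TGIRT misreads is already fixed in the cDNA and will appear as C on any instrument. Such misreading, probably of a modified uridine, is the favoured explanation for retention at this site. Dividing the peak ratio by the C20 share would only enlarge it.

List the expressed members your primers will capture and the base each encodes. Look within the amplicon for distinguishing bases that survive bisulfite, excluding position 20 and all other C/T differences. A mixed trace cannot link those markers to the site, so sequence individual clones. Include an AlkB-only aliquot, amplified with primers suited to unconverted material, and tally Cs for each group.

Call it an artefact if U20 clones show C without bisulfite and account for all the Cs after treatment. If C20 clones retain C while their neighbouring cytosines convert, check for remaining m3C and confirm by an independent method. If no usable markers exist, skip the cloning and report the peak as unresolved C retention, uncorrected.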